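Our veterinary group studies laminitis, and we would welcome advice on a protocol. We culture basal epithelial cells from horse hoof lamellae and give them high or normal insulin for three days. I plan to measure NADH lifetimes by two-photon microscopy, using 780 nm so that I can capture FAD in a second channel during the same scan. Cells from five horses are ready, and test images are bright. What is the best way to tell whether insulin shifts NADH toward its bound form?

The most useful change is to give up the shared scan and excite NADH at 720–750 nm. Even basal cells that have not cornified are packed with keratin, and some of your brightness probably comes from it. Its blue fluorescence overlaps the mitochondria and lasts about 1.5 ns, much like bound NADH. Around 780 nm its contribution begins to grow quickly, so extra keratin could produce exactly the shift you are seeking.

**Separate the channels.** Detect NADH at roughly 450–470 nm. For FAD, try 900 nm with detection above 510 nm, but validate that with FAD and keratin solutions, as it is not well established.

**Find your working wavelength.** Record NADH alone, keratin alone and both together at intervals between 725 and 810 nm. Do likewise for lamellar cells and equine fibroblasts. Lifetimes that approach 1.5 ns only in the lamellar cells point to keratin. Stay below the start of that increase, with the same setting for all horses.

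**Analyze cautiously.** Convolve a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with your instrument response and fit it to each decay. An excellent fit can conceal keratin, and three exponentials cannot be trusted to expose it. For each horse, compare the insulin conditions using distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This average reproduces better than individual parameters, although keratin remains in it. Present a₁/a₂ only as apparent free-to-bound NADH.

**Test the competing explanation.** Run a western blot to see whether insulin alters keratin levels. If the cells tolerate transfection, knock down keratin 5 or 14 and include non-targeting siRNA. Expect τm to shorten if keratin still contributes. Knockdown may also affect pH, viscosity and metabolism, so the difference cannot be subtracted as background.

This advice rests largely on solutions and monolayers. Repeat the checks if you move to intact hoof tissue.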